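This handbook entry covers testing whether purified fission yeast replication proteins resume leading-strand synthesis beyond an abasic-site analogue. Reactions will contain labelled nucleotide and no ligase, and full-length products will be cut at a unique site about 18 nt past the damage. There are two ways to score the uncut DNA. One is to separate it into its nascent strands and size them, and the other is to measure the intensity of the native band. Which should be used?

Size the strands. In ligase-free budding yeast reactions, some lagging-strand daughters survive a cut just beyond a pyrimidine dimer and inflate the resistant band. With other proteins and another lesion, treat this as a risk to check.

1. Remove the opposite fork's arm with a cut near the origin and gel-purify full-length DNA, so that you analyse products of the fork that met the damage.
2. Digest at the near site. This spares daughters whose gap covers it.
3. Add DpnI for the last 5 min, which removes unreplicated methylated template.
4. Run a native gel and then a denaturing second dimension. This step matters most, because daughters of equal native size contain different strands. Re-primed ones hold a stalled strand and a restart strand, and lagging-strand ones hold Okazaki fragments.
5. Repeat with undamaged template and, separately, with origin firing prevented. Both should abolish the stalled and restart strands, tying them to damage and replication.

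Record restart when both strands are present and both controls lack them.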